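Dear student,

Can a fragment that barely works be improved by cutting off more? Beta-spectrin can. Without its first domain it hardly binds one of its partners, but without the next helix as well it binds strongly, probably because the binding surface is exposed. A weak fragment may thus possess everything it needs, plus something that gets in the way.

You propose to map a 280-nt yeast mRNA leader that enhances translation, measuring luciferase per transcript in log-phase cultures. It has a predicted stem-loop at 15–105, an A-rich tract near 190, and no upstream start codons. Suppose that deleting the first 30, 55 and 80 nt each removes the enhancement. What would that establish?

Your deletions look like independent tests, but all stop within the same fold. When constructs share a leftover, they can share its interference too. The surviving stem arm may be your version of spectrin's helix, perhaps pairing with the sequence that really promotes translation. You could end up declaring the stem-loop essential and spending months mutating it. My grounds come from a stability element, so for your leader this is a suspicion to test.

The result would establish only that those three RNAs are inactive, and not that what they lack is required. Delete the first 110, 118 and 125 nt, so that no stem remains, and also try removing the following domain. If enhancement never returns, keep your original boundary. Otherwise, move it to the shortest leader that reproducibly works, despite the longer failures.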